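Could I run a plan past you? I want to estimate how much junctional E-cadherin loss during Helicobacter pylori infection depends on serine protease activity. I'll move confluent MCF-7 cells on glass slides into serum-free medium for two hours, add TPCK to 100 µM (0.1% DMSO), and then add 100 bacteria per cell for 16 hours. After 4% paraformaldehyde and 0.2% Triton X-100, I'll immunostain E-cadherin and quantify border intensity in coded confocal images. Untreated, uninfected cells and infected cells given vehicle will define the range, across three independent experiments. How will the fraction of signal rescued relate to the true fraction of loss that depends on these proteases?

The rescue calculation assumes that TPCK leaves junctions unchanged except by preventing proteolysis. However, TPCK is a reactive chloromethyl ketone that also alkylates cellular thiols, disrupts signalling such as NF-κB, and can cause cell death at tens of micromolar. Here it is present at 100 µM for 16 hours, without serum protein to absorb any of it. Rounding, retraction and detachment are likely, and all reduce border E-cadherin. Neither reference group receives TPCK, so this damage would be scored as failed protection.

The error could be as large as the effect. As an illustration, let untreated borders read 100 and infected borders 40. If proteases cause half the loss, selective inhibition gives 70. A further 30% reduction from TPCK gives 49, so the apparent rescue is 15% instead of 50%.

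TPCK could also impair the bacteria or the host response, preserving E-cadherin without blocking the relevant proteases. That would inflate rescue, but it cannot be assumed to cancel the toxicity, and weaker infection would not restore junctions in a drug-damaged monolayer.

The measured fraction will most likely underestimate any true protease contribution, possibly reaching zero or becoming negative, and it is not a dependable bound. First titrate TPCK on uninfected cells under the same conditions, checking viability and border staining, and check bacterial viability and adhesion. At a tolerated dose, compare infection-induced loss with and without inhibitor, each against its own uninfected control. Confirm with a less reactive inhibitor and by measuring shed E-cadherin, since TPCK blocks only some serine proteases.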